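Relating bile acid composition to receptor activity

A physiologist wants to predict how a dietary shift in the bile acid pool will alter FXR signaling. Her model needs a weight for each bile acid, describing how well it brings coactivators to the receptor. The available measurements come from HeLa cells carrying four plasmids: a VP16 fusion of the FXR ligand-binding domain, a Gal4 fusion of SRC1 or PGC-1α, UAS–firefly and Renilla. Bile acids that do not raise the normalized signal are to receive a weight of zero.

Those zeros cannot be trusted until the assay has been tried with a fifth plasmid encoding RXR. Because Gal4 anchors the system to DNA, FXR's dimer partner looks dispensable. In HeLa cells without it, however, PGC-1α recruitment can be undetectable even with obeticholic acid, and chenodeoxycholic and lithocholic acids can appear unable to recruit SRC1. The model would then discard real agonists. A plausible but unproven reason is that dimerization is coupled to ligand and coactivator binding, and native RXR is too scarce for the overexpressed FXR.

Obtain the measurements as follows.

1. Per well of a 96-well plate, combine 50 ng UAS–firefly, 5 ng VP16–FXR and 5 ng Gal4–coactivator. Include 1 ng Renilla plasmid unless the Gal4 vector provides it.
2. Prepare versions with no added RXR and with a range of RXRα doses around 5 ng, a starting value taken from transactivation assays. Use RXR without Gal4 or VP16, and level total DNA with empty vector.
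3. After 24 hours, expose each version, for each coactivator, to vehicle, a strong agonist and a weak agonist. Read after another 24 hours.
4. Calculate fold change = (firefly/Renilla with ligand) ÷ (firefly/Renilla with vehicle) within each plasmid mix. Examine the vehicle values too, since RXR may move them.
5. Adopt the lowest RXR dose giving clear, repeatable induction, and use it for the whole bile acid panel.
6. Confirm dependence on FXR by exchanging VP16–FXR for empty VP16 while retaining RXR.

If the strong agonist remains flat, examine RXR before uptake. The three unconjugated acids named above need no added transporter, although conjugated members of the pool may.

The resulting weights describe recruitment in the presence of RXR, which may itself touch the coactivator. Old readings cannot be rescued with a multiplier, because no general gain is established. Support extends to only one cell line and two coactivator constructs, so the pilot determines whether a given system needs the addition.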